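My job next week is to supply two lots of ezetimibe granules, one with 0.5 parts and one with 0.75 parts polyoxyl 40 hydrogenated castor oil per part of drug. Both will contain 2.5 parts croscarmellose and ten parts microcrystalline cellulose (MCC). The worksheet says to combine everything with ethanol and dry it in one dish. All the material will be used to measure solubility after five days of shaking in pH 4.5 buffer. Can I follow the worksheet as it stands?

The single dish makes me pause, because drying MCC with this mixture halves early release compared with adding it afterwards. That would matter for a ten-minute dissolution sample or a peak concentration in rats. For such work I'd add MCC last and check it against the single-dish product and a dry blend, particularly as labs handling different drugs don't all find the same order.

But my only readout is solubility after five days. At these surfactant levels, the two routes give about the same value. A separate blending step would buy me nothing, so the ordinary procedure will do.

For each 100 mg of ezetimibe, I'll weigh out either 50 or 75 mg of surfactant and dissolve both in 500 μL of ethanol. I'll work that into 250 mg of croscarmellose and 1000 mg of MCC until it is evenly wetted. Each lot gets 24 hours at 40 °C and is then sieved to 0.297–0.850 mm. Treating them identically leaves surfactant level as the only intended difference.

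Next I'll set up three flasks per lot, with enough granules in the pH 4.5 buffer to keep drug in excess. They'll be sealed and shaken at one controlled temperature for the five days. At the end I'll check the pH, remove the solids and assay the clear liquid against standards. A drug-free blank will show whether the excipients interfere, and if I filter, I'll make sure the filter doesn't retain drug.

I'll report the mean and spread for each lot as five-day solubility, with the preparation route recorded. I won't make any claim about speed, since a high solubility doesn't establish quick release.

The worksheet suits this measurement, and I'll dry each lot in one dish.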